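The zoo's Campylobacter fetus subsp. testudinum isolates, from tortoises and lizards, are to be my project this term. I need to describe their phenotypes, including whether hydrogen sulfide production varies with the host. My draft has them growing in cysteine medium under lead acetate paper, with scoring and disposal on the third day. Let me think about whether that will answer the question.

Discarding the vials then might confuse slow producers with nonproducers. In the cattle relative, subsp. venerealis, a three-day reading misses some biovar intermedius isolates, most of which show up by day five. That is why, once nahE and ISCfe1 confirm that subspecies, its negatives get two more days and then, if still white, L-cysteine transporter PCR. Reptile strains may or may not behave similarly, and the cattle biovar names don't apply to them. I will hold my negatives, a blank, and producing and nonproducing controls until day five, note any late blackening, and only then compare hosts.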